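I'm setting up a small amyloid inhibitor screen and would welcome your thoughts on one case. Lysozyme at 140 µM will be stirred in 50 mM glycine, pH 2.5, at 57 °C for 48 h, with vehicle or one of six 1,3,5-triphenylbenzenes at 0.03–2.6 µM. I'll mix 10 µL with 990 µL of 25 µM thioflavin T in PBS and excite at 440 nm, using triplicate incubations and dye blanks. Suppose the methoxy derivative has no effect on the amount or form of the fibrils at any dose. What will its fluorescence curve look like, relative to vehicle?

I need to know whether the compound could change the signal without changing the fibrils, so I start with what reaches the cuvette. The hundredfold dilution leaves 1.4 µM lysozyme, about 25 µM thioflavin T and at most 26 nM compound. That is roughly a thousand dye molecules per compound molecule.

Could this aromatic compound quench the dye? Even with a generous extinction coefficient of 100,000 per molar per centimetre, its absorbance would be only about 0.003, and triphenylbenzenes absorb mainly in the ultraviolet anyway. Collisional quenching at nanomolar concentration is far too slow for a nanosecond excited state.

Could it stay on the fibrils and displace dye? There is at most one compound per 54 protein molecules. A large effect would require dye sites to be very sparse and the compound to hold them selectively against a thousandfold excess of dye. I think that unlikely, and expect a few percent at most.

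I therefore expect the methoxy curve to be flat across 0.03–2.6 µM, at about 100% of vehicle within the scatter between incubations. Its emission spectrum should overlay the vehicle's, peaking near 485 nm, well above the dye blank.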